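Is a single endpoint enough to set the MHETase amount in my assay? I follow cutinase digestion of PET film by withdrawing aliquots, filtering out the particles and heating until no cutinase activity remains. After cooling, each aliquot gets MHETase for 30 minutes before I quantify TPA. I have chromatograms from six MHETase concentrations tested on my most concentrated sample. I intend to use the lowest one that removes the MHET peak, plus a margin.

Yes, that is sound. A single endpoint can mislead when free MHETase is present during PET digestion itself. It may then hinder breakdown at first and repay that only later by removing inhibitory MHET, making the best dose shift with time. Labs report mixed results on this, so compare time courses with and without it if you ever add it to the film reaction.

Your aliquots contain neither plastic nor active cutinase when the MHETase arrives. The amount of PET digested is already fixed.

Plot residual MHET against enzyme concentration at 30 minutes. Find the lowest concentration at which MHET falls below your quantification limit and TPA plateaus, then use about twice that. Check that the moles of TPA gained match the moles of MHET lost, and count any BHET separately when calculating total products. Run an enzyme-only blank and an MHET standard in your sample buffer with each batch. Since you titrated on your most concentrated sample, that amount should also cover aliquots containing less MHET.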